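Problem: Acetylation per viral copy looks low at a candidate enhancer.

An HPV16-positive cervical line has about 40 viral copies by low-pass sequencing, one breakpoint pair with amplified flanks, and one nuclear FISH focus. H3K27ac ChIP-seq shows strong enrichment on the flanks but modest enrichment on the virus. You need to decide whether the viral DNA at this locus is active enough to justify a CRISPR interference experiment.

Rejecting the target now could mean discarding an active locus. Viral ChIP/input averages over every copy, so a silent virus-only array would dilute it. Such an array has just two host junctions and can escape both shallow sequencing and interphase FISH, even when viral and flanking copy numbers agree.

Remedy: Establish how many copies the locus holds, using the ChIP passage.

1. Probe a Southern blot for virus, using a noncutter to detect episomes and a single cutter to separate 7.9 kb units from predicted junction bands. Multiply the junction bands' signal share by 40 to estimate copies in virus-host repeats.
2. Hybridize counterstained, combed DNA with viral and flanking probes in two colors. Score roughly a hundred viral fibers, with or without flank, and check the longest alternating arrays against that estimate.
3. Judge local activity from junction-spanning fragments and flanking DNA, each relative to input. Compare fusion RNA with total E6/E7 RNA.

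Do not simply credit all viral ChIP reads to the reduced count, because that would inflate the site's signal.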